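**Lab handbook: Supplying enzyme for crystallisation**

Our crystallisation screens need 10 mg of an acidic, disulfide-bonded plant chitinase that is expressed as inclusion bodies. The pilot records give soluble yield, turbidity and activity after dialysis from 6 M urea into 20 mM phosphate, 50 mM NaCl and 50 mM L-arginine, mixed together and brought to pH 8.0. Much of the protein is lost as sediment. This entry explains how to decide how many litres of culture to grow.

1. **Recheck refolding before scaling up.** Arginine free base raises this buffer to about pH 10–10.5, which can suppress aggregation. Titration may therefore have depressed the pilot yield.
2. **Set the phosphate and salt to pH 8.0, add 8.71 g/L free base, and do not readjust.** Take separate portions to pH 9 and 8 with HCl. Comparison is essential because the evidence rests on a single protein.
3. **Lower the urea gradually on ice, reaching at most 0.5 mg/mL protein.** Dialyse small samples separately for 16 hours, then 6–12 hours in new buffer. Cold baths and fresh urea limit chemical damage. Exclude constructs that are alkali-sensitive or have isoelectric points near 10.
4. **Pick the bath giving most total activity at a shared assay pH.** Solubility alone can conceal misfolding.
5. **Transfer an aliquot to the crystallisation sample buffer.** Only protein that survives this exchange counts.
6. **Divide 10 mg by the surviving yield in mg per litre of culture.** This gives the volume to grow, before allowing for further purification losses.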